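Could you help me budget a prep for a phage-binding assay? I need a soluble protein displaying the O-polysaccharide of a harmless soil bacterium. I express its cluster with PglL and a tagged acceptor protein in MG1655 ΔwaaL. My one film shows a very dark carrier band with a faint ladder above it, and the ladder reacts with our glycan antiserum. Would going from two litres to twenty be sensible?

Your strain lacks waaL but still carries K-12's leftover O-antigen genes, which can suppress foreign glycosylation despite producing no O-antigen. Some systems tolerate them, so first take an unsaturated exposure and divide the background-corrected ladder signal by ladder plus unmodified carrier. If that fraction is low, delete wbbH through wbbL, keeping wecA and anything your pathway borrows. PglL with Klebsiella O2 glycan can gain roughly tenfold, although your glycan may respond differently. Before ordering more medium, induce both strains identically and compare conversion and purified conjugate sugar per litre.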